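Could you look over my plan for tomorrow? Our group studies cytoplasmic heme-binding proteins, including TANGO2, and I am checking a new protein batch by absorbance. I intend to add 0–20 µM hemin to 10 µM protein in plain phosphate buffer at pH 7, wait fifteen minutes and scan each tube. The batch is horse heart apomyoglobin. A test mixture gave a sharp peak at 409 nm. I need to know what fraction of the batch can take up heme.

A hasty scan would underestimate binding capacity if the complex were still forming. That is a risk with TANGO2-family proteins, which can need more than four hours with ferric hemin and merit a six-hour dark incubation with and without 5 mM dithiothreitol. Your sample, however, is apomyoglobin. It takes up ferric heme promptly and tightly, and 409 nm is the expected peak for the product. Your fifteen-minute titration without reductant is appropriate.

1. Prepare fresh hemin of known concentration and cover your range in 2 µM steps, keeping the solvent content constant.
2. Make a protein-free partner for each tube, because unbound hemin also absorbs here.
3. Scan after fifteen minutes, using a shorter path length if the absorbance exceeds your instrument's linear range.
4. Plot the difference at 409 nm against added hemin, and draw lines through the rising and flat portions.

Divide the hemin concentration at their intersection by 10 µM. Since myoglobin holds one heme, that ratio is the fraction of your batch able to bind.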